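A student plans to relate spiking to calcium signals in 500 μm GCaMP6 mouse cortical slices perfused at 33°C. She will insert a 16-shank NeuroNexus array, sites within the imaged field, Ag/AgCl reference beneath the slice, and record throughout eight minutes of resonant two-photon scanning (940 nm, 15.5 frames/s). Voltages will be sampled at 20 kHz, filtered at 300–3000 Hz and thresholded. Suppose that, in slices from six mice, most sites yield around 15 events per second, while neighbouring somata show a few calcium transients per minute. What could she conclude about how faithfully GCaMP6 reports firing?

Around 15 events per second on most sites is suspiciously close to the 15.5 Hz frame rate. The laser sweeps across each site once per frame, producing photoelectric transients whose fast edges can pass a 300–3000 Hz filter and cross threshold like spikes. Unstimulated cortical slices also rarely fire so quickly and uniformly.

She should align events to the frame clock, record with the shutter closed, and scan in tetrodotoxin, which removes spikes but spares artefacts. Cell-attached recording from an imaged soma with a glass pipette would provide a proper calibration.

She can conclude nothing yet about GCaMP6 fidelity, because most of these events are probably scanning artefacts.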